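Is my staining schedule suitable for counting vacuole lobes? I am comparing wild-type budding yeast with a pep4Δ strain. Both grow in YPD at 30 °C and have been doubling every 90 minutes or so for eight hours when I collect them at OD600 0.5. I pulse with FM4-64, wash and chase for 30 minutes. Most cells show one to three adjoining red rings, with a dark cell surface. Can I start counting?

The usual approach is one 30-minute chase for every strain, and its weakness is that it assumes the dye has reached the vacuole in all of them. That assumption fails in early stationary phase. Wild type then needs about 3 hours, while pep4Δ and atg15Δ cells are slower still and need their chases established separately. Dye left along the endocytic route can pass for vacuole fragments.

Your cells, however, are doubling steadily at OD600 0.5. They are in log phase, so that delay does not apply, and the pep4Δ genotype alone is no reason to wait for hours. Clear rings with a dark cell surface are also what you expect once delivery is complete.

Keep the 30-minute chase for both strains and start counting. As with any vacuole stain, check that the rings agree with the transmitted light image. Use z-stacks so that you catch lobes above and below the middle of the cell, score with the strain names hidden, and compare lobes per cell across independent cultures.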